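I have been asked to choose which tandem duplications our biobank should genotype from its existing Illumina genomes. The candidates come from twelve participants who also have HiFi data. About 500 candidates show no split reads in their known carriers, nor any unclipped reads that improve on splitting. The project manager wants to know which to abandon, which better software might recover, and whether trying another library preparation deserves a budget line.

The standard shortcut is to write off all 500 as inherently invisible repeats. That confuses an uninformative junction with a badly sequenced one, and roughly three in four may actually be distinctive. The budget depends on telling them apart.

I'll reconstruct each isolated carrier allele from phased long reads, keeping 2 kb flanks and insisting on three or more closely matching spanning reads with no unresolved differences. I'll score every read-length junction window against the reference before and after inserting only the duplication, and take the proportion that improve. Separately, I'll map that carrier's short reads to the allele and count error-free crossings, benchmarked against duplications we do detect.

Candidates below 0.3 are poor prospects for junction genotyping at this read length. Those reaching 0.5 with plentiful crossings justify work on alignment and calling. Those reaching 0.5 with scant crossings, under about five at 50×, probably need better data, and silence there must not become a reference genotype. Intermediate scores stay undecided.

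These counts don't identify why sequencing failed, so I'll request a small library pilot on known carriers before promising recovery.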